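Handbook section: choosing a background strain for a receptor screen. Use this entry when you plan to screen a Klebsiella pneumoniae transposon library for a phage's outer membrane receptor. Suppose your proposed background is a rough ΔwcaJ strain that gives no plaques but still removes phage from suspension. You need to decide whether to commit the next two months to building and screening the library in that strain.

The screen assumes that this binding does not involve capsule, and roughness cannot establish that. In K. pneumoniae K7, ΔwcaJ keeps polysaccharide above 250 kDa and takes up most of phage GH-K3 in an hour, whereas the equally rough ΔGT-2 takes up under a tenth. Other labs' results are mixed, so test your own pair first.

1. Obtain at least one mutant in a different capsule gene. This matters most, because lookalike mutants can differ about tenfold in binding.
2. Mix each strain at 2 × 10⁹ CFU/ml with phage at 2 × 10⁷ PFU/ml at 37°C. Include wild type as a reference and a cell-free tube to account for unrelated phage loss.
3. Remove cells and titre free phage at 10 and 60 minutes, because a slow binder's reading can roughly double by the later time. Sample wild type before progeny emerge and mask adsorption.
4. Calculate the fraction bound as 1 − (sample titre ÷ cell-free titre), which puts all strains on one scale.
5. Extract 10⁹ CFU of wild type and each binding mutant with hot water-phenol. Remove protein, nucleic acid and lipopolysaccharide (LPS), since alcian blue is not specific for capsule.
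6. Run the extracts side by side on 12% SDS-PAGE and stain with alcian blue, silver-staining LPS separately. Compare sizes, because a rough mutant's total polysaccharide can be unchanged.
7. If large polymer remains, first try a capsule-specific depolymerase and see whether band and binding vanish together. The polymer may be incomplete capsule that holds phage, but this is unproven, and exposed OmpC or LPS could be responsible.
8. Choose the background. If the mutants stay at control levels for an hour, study capsule as the receptor. If binding accompanies unexplained polymer, postpone the screen. Build the library in a strain that still binds after being chemically shown to lack capsule.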